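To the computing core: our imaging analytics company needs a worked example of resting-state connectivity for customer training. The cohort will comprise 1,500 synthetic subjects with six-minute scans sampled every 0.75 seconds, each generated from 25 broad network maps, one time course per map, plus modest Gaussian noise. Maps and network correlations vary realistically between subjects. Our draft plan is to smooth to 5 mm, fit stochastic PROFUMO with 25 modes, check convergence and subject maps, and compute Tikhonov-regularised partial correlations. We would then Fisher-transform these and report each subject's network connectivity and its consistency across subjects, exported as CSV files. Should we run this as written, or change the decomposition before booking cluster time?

The numbers in your CSV files will describe relationships among estimated mode time courses, so they represent network connectivity only if the modes correspond to the generating networks. That can fail when one map contains several independently varying regions, or when a fit with too many modes splits networks into pieces. Your simulation has exactly one time course for each of 25 maps, so fitting 25 modes matches its structure.

Differences in subjects' maps could masquerade as differences in connectivity if everyone were forced onto a fixed template. PROFUMO estimates subject-specific maps and allows both spatial overlap and temporal correlation, which suits the variation you are generating. Smoothing to 5 mm could mix small neighbouring features, but should cost little with broad networks. Stochastic fitting is appropriate for 1,500 subjects, and your convergence and map checks already address merged or empty modes.

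Each scan supplies 480 time points for a 25-variable covariance matrix. Autocorrelation will reduce the effective sample size, so individual edges will be somewhat noisy, but the problem is well within the reach of regularised partial correlation. Tikhonov regularisation shrinks the estimates in exchange for stability, which is reasonable for a descriptive training example. The Fisher transform then provides a convenient scale for summarising them.

Consistency across subjects will reflect both true variation and estimation error, with some pull towards the group from the hierarchical model. That would matter if you were claiming to isolate the true between-subject variance, but you are showing customers how consistent the pipeline's estimates are. With modest noise, each subject's own data should constrain those estimates well.

Run it as written and book the cluster time. I am confident that the 25-mode decomposition suits these data and this purpose.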